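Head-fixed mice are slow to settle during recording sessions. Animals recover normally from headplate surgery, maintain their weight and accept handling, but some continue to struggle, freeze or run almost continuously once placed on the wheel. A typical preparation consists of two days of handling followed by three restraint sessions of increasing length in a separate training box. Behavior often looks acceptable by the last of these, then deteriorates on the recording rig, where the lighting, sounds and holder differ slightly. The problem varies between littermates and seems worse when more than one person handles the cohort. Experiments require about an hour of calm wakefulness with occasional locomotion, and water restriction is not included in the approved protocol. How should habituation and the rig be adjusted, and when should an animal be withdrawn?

Move habituation onto the recording rig and lengthen it, because the mice are probably learning that the training box is safe and then meeting the rig as something new. Assign one handler per mouse, using cup or tunnel handling at a consistent time of day. After three to five handling days, allow a session or two of free wheel exploration, then fix for about 5, 10, 20, 30, 45 and 60 minutes on successive days. Repeat any step that goes badly and allow about two weeks overall. Include the real lighting, sounds and mock probe setup, with treats such as diluted condensed milk if approved.

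Check posture first, since a badly placed holder can defeat any training. The mouse should stand naturally with its head level, on a wheel that turns easily without coasting. Add slight friction for constant runners, provide side walls and dim light, and check for ultrasonic equipment noise. Grooming, accepting treats and short running bouts indicate readiness. If the wheel remains the problem, try a body tube, although you lose locomotion.

End a session for several minutes of sustained struggling or freezing, and immediately for labored breathing, injury or a loose headplate. After a failure, rest the mouse for two days and restart shorter. I'd withdraw it after three further sessions without improvement, or at any protocol endpoint, and involve the vet for pain or weight loss.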